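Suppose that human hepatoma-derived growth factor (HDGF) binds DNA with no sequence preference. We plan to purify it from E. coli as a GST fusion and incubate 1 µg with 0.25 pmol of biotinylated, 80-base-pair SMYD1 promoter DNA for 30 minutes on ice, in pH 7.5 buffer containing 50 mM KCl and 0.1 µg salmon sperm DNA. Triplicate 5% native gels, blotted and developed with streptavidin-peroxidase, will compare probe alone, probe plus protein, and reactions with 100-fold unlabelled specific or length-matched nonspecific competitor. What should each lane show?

Let's imagine that the gels look tidy but we draw the wrong conclusion. Every protein lane contains GST, so none could reveal a shift caused by the tag. How likely is that? GST has no appreciable DNA affinity under these conditions, especially with carrier present. It does dimerise, which could strengthen HDGF binding and slow the complex, but that wouldn't create a preference for SMYD1. The tag could affect an affinity estimate while leaving our comparison intact.

We could also mistake incomplete competition for specificity, so let's count molecules. At roughly 53 kDa, 1 µg of fusion is about 19 pmol. Our probe weighs about 13 ng, so the carrier is only an eightfold excess. Together they offer about two pmol of 80-base-pair equivalents, leaving ample protein to shift the probe. Competitor adds 25 pmol, or about 1.3 µg, raising total DNA roughly thirteenfold. We therefore go from about nine protein molecules per DNA equivalent to about 0.7, with fewer independent binding units if the protein is dimeric or partly inactive. That should release much of the probe, although some may stay bound. Any remainder would be the same with both competitors, so comparing those lanes protects us from misreading it.

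We should see one fast, free band with probe alone. Adding protein should deplete that band and give a slower complex, possibly a ladder or smear because several proteins can occupy 80 base pairs. Unlabelled SMYD1 DNA should greatly weaken the shift and restore free probe, and the nonspecific competitor should do so to about the same extent, perhaps with a faint residual complex in both lanes. That equal competition is the expected sign of binding without sequence preference.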